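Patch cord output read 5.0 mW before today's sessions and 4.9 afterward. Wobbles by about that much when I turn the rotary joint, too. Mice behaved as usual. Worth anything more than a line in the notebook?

No, a line is enough. That's a 2% change, the same as you get from turning the rotary joint, and well within normal variation for these setups.

Note both readings and the wobble, and keep measuring before and after sessions. If you ever see a drop of around 10% or a steady decline over days, clean the ferrules and connectors first, then check the coupling and cord.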